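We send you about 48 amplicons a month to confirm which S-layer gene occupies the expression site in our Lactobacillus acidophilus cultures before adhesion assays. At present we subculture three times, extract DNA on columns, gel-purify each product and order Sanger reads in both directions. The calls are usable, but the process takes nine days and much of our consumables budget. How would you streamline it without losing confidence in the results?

I'd replace routine sequencing with orientation-specific PCR on crude lysates, giving same-day calls. Since slpA and slpB exchange places by inversion, the junction tells you which is behind the promoter.

- Drop the three subcultures unless your assay needs them, as each allows the population to shift. Grow once from a verified frozen aliquot and test the culture you actually assay.
- Wash the pellet from 0.5 ml, bead-beat in 100 µl of TE, heat at 95 °C for ten minutes and spin. Use 1 µl of a tenfold dilution.
- Pair a primer outside the inversion, on the promoter side, with gene-specific reverse primers giving distinct products of 200 to 600 bp. Run 25 to 28 cycles.
- Include known templates for both orientations, a 9:1 mixture and a water blank. A faint second band can be a real minority, so use qPCR if proportions matter.

Run one month's samples both ways, then sequence only new stocks and ambiguous results. Your archived DNA is ideal for testing the primers first.

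If you need a sequence for every culture, treat single-band products with exonuclease I and alkaline phosphatase and order one read reaching into the gene-specific region. That still removes gel purification and halves the sequencing bill.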